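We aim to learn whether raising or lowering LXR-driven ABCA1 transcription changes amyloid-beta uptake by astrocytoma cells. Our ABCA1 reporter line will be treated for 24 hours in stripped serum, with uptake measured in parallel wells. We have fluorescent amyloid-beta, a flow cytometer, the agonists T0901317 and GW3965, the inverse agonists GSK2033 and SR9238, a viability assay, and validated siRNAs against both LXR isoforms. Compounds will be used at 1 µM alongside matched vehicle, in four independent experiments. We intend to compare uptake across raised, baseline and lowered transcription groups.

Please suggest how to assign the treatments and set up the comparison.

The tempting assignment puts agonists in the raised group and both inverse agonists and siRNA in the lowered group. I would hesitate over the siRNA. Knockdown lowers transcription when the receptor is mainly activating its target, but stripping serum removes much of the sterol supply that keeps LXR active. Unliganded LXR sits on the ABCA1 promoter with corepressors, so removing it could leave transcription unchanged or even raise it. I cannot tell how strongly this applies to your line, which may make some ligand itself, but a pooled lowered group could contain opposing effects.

For the four compounds, the useful question is whether a wrong assignment could pass unnoticed. That is unlikely, because every uptake measurement has a matching reporter measurement at 1 µM after 24 hours in stripped serum. The reporter shows whether transcription rose or fell, whatever happens at the receptor, and the viability assay will flag a fall caused by dying cells. There is no need to settle a mechanism before starting.

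Proceed with T0901317 and GW3965 in the raised arm, matched vehicle as baseline, and GSK2033 and SR9238 in the lowered arm, reporting each compound's reporter response beside its uptake. Use the siRNAs only as a specificity control, repeating the five treatments under combined knockdown and non-targeting siRNA. Analyze live-cell fluorescence against vehicle within each background, with the four experiments as blocks. If both members of a pair shift uptake alike and knockdown shrinks that shift, LXR is probably responsible. That would link uptake to ABCA1 transcription without excluding other LXR targets as the cause.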